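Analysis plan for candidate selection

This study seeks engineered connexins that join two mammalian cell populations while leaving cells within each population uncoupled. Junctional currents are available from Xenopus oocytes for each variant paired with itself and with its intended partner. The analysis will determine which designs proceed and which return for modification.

Oocyte self-coupling will trigger mammalian retesting rather than rejection, because it can be absent in mammalian cells. How often this happens is unknown. After confirming membrane localization and screening docking, we will dual-patch mammalian cells lacking Cx43 and Cx45. Currents at the largest voltage difference will be compared with untransfected knockout pairs by rank-sum tests corrected for multiplicity. Designs will proceed to animal verification when partners couple and both self-pairings remain at background, with uncertainty excluding consequential leakage. Unwanted coupling in mammalian cells will send a design back.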